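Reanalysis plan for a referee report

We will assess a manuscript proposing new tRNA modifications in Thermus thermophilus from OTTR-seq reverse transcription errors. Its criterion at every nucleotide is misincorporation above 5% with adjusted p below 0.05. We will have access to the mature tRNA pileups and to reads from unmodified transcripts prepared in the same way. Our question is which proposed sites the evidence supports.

We will first calculate, separately for each base, the fraction of well-covered control transcript positions meeting the authors' criterion. In archaeal OTTR-seq, G and C sites lacking known modifications frequently top 5% and survive even base-specific testing, and this bacterium's libraries may behave similarly.

If all four backgrounds lie well below 5%, we will accept the criterion. If G or C controls pass clearly more often than A and U, we will request a higher cutoff for that base, suggesting 10% first, with weaker significant sites relabeled as candidates.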